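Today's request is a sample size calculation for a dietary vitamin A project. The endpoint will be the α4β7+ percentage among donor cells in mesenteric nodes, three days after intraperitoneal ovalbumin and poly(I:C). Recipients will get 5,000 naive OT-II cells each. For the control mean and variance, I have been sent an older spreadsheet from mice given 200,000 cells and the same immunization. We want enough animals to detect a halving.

First I need a day 3 baseline from mice given 5,000 cells. The spreadsheet probably overstates it, because abundant precursors increase early α4β7 positivity, despite what competition for dendritic cells suggests. Halving an inflated mean would exaggerate the absolute effect and could leave us underpowered. I'll pilot both cell numbers side by side, check their difference, and calculate group sizes from the low-dose mean and variance. Matching day 5 values, CXCR5 frequencies or egress ratios wouldn't validate the old baseline, since those can agree while day 3 α4β7 differs.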